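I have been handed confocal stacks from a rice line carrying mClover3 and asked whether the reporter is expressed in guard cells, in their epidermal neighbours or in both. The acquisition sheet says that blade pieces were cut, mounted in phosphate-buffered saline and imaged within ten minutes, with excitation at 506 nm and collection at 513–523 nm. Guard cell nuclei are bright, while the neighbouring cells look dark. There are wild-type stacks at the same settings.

Can I take those dark cells at face value? I would hesitate if these blades had been briefly fixed and put through ClearSee, because survival then depends on the protein and its fixation. For clearing, mClover3 needs a scraped surface and three hours in fixative under cycled vacuum. Half that time does for mTurquoise2, mKOκ and tdTomato, while mNeonGreen fares badly even with scraping or a night in fixative.

These pieces, however, went from the plant into saline and onto the microscope. They were alive, so there was no fixation or clearing in which to lose the reporter. The cells I care about also lie at the surface, where I have no need to make the leaf transparent.

I will score the existing stacks in the ordinary way. I will measure background in each cell type in wild type, set thresholds from that, and count reporter nuclei above them at matching depths. If the counts bear out my first impression, I will report expression in guard cells and none detectable in their neighbours.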